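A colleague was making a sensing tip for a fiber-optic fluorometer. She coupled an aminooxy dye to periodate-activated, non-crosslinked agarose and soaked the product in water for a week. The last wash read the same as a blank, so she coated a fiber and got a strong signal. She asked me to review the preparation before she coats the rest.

Much of that signal could be unbound dye, which agarose releases too slowly for a blank wash to exclude. She should dissolve the polymer completely in DMSO (20 mL per 150 mg dry), precipitate it with acetone, soak it overnight in acetone, rinse and dry it. Next, she should recast some, photobleach a spot on a confocal microscope and watch for 500 seconds, extending one run to 1–2 hours. Returning fluorescence means mobile dye and another purification round. Few dyes have been tested, so this check matters before coating.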